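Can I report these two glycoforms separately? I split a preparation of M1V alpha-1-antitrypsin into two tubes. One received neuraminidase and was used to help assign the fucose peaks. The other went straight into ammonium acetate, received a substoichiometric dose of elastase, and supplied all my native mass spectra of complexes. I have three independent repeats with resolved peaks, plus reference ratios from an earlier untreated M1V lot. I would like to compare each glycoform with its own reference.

Yes, go ahead. Trouble arises when binding is measured on digested protein and judged against untreated references. In M1V, core fucose seems to work through the sialylated ends of the glycan, so desialylation erases its advantage even though the fucose stays.

Your neuraminidase tube served only for peak assignment. Both the protein that met elastase and the reference lot kept their sialic acids. Divide complex intensity by free inhibitor intensity for each glycoform, and compare each result with its own reference at the same elastase dose, reporting the variation among repeats.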